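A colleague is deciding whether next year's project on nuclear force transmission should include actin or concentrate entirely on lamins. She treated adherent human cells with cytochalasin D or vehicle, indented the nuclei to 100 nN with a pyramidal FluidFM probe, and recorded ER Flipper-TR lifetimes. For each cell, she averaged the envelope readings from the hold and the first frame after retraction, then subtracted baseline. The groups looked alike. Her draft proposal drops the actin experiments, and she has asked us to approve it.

Keep actin in the proposal until the comparison has been repeated with sharpened cylinders. Pyramids spread more tension into the ER, probably by displacing more volume, and can mask a cytoskeletal drug effect. Under a cylinder's more local load, actin disruption can show up as a higher envelope lifetime than vehicle. Her null result is therefore weak ground for abandoning a line of work.

Her average also merges two events. Pulling out a pyramid seems to stress the membranes afresh, sending envelope and ER lifetimes beyond their values under load. Cylinders avoid this. Separating her frames will help, but reanalysis cannot substitute for changing the tip.

The repeat should run as follows.

1. Test drug and vehicle using a cylinder with a 1 µm aperture and 50° bevel, close in stiffness to her pyramid.
2. Locate puncture with a force series at 1 µm/s. Expect roughly 10–50 nN for the cylinder and 50–100 nN for the pyramid, and regard 150 nN as penetrating.
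3. Acquire 18–40 second images at baseline, across the hold, directly after retraction and about five minutes on. Keep hold length and retraction speed constant.
4. Extract the long lifetime from a two-exponential reconvolution, with the short component fixed per image. Treat envelope, ER and contact site individually.
5. For each cell and region, report loading as indented minus baseline, and withdrawal as first retracted minus last in contact. A positive withdrawal value must not be modeled as passive relaxation.
6. Accept that value only if it exceeds both drift in untouched cells and creep in cells indented for the same total time.

These expectations rest on few cells from one line and setup, and the dye reports lipid packing, which can change for nonmechanical reasons. She should size the repeat from a pilot, then decide about actin from the drug-minus-vehicle difference obtained with cylinders and its uncertainty.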